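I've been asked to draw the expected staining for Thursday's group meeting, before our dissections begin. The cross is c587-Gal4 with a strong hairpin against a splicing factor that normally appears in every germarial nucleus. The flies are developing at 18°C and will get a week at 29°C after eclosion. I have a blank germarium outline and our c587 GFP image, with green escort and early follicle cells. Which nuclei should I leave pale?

I could trace the green, but that would leave the cap cells fully stained, and I should expect them to lose protein too. Gal4 too weak to show as GFP can probably still supply enough hairpin. Also, c587 is active in most larval somatic precursors, and I can't assume adults replace what was lost. Our 18°C rearing won't guarantee protection.

So I'll draw escort nuclei nearly empty, early follicle nuclei depleted, and cap nuclei faint to undetectable. Germ cells keep their full signal. The terminal filament stays filled, labeled "presumed, unverified." I won't put a percentage on the cap cells, because the evidence is qualitative and a very stable protein could persist.

To test the drawing, I'll request antibody staining before the shift and on day seven, with two hairpins and PZ1444 to help identify cap and escort cells. I'll divide each type's background-subtracted intensity by its counterpart in controls, with germ cells as my staining reference. My caption will say that any stem cell loss could originate in cap cells, escort cells or both.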